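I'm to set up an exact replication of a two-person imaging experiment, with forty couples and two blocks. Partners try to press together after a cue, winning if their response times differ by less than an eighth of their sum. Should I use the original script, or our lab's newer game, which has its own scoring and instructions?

Wins have a source besides skill, and such scores flatter whoever has more of it. Similarly, coarse grids exaggerate the speed of complex brain waves, probably through averaging. Here, naturally similar quick reactions can win without coordination. Labs' findings vary, so for a new study I'd check for racing, smoothly narrow fast margins, and say only that speed makes things harder.

But that matters when wins must measure anticipation. My question is whether the same procedure gives the same result, and changing the rule would make any discrepancy uninterpretable. I'll run the original script and report how often couples simply raced.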